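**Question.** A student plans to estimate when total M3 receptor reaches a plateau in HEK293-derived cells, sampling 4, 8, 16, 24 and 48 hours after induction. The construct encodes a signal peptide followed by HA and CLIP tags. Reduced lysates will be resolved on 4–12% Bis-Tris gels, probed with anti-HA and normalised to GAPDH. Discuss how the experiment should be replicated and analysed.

**Model answer.** The design follows a changing mixture of molecular forms with one binding reagent. Binding depends on a local feature, and forms in which it is missing or inaccessible contribute nothing. Repetition cannot reveal that bias. In the cattle bacterium Mycoplasma bovirhinis, for example, primers based on the reference strain return a normal gene sequence while a mutation sits in a divergent copy that they never amplify.

Here the overlooked material can be most of the receptor. For reasons not established, anti-HA can fail to detect this construct's mature, N-glycosylated form even on denaturing blots. Replicates might agree closely on a plateau in the immature pool while total receptor is still climbing.

The student should therefore change the primary antibody to anti-SNAP/CLIP before running at least three independent time courses. Controls should include parental cells, uninduced cells, and cells receiving about 6 µM tunicamycin throughout induction. Receptor bands should be absent from the parental lane, and tunicamycin should replace the mature band near 110 kDa with the faster immature one. At each time, the two background-subtracted bands should be summed and divided by GAPDH, and the plateau estimated from these totals separately for each replicate.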